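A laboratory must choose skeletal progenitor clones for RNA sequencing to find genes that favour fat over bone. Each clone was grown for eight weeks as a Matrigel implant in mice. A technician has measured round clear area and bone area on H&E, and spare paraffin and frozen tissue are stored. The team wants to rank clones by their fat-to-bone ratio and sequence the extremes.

Both extracted fat and lingering gel leave holes, so the measured ratio is (fat + gel) / bone. A clone that merely leaves more gel behind can therefore rank as adipogenic, sending the sequencing after the wrong trait.

Remove that term before ranking. Stain for perilipin, and use Oil Red O on frozen sections, with matched fat controls. Recalculate using only donor-derived, perilipin-rimmed vacuoles supported by lipid staining. If controls work and no vacuoles qualify, these grafts offer no fat ranking on which to base the sequencing.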